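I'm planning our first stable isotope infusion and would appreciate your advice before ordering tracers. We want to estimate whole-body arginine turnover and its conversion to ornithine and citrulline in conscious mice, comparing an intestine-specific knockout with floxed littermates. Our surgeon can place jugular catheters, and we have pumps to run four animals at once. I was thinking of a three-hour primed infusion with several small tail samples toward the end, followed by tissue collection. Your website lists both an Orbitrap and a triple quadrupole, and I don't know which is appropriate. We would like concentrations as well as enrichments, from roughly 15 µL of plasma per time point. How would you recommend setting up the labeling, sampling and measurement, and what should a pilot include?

I'd use the triple quadrupole, which suits small samples; the Orbitrap is better if labels overlap in nominal mass.

Infuse uniformly 13C-labeled arginine, since guanidino labels never reach ornithine. Add distinguishable ornithine and citrulline tracers, such as D2 and D4 respectively, because conversion rates require each product's flux. Start near 30 µmol/kg/h for arginine and 10 for the others, priming with one hour's dose.

Allow five to seven days after surgery, fast four hours, and run two mice per genotype with staggered starts. Sample at baseline, 140, 160 and 180 minutes, and freeze tissues with pumps running. Spin each tube cold immediately and quick-freeze the plasma, because mouse blood can convert arginine to ornithine even on ice, mimicking conversion in vivo. Split and deproteinize the plasma promptly on thawing, adding internal standards only to the concentration aliquot. Save the infusate.

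Pilot two or three mice per genotype, sampling earlier too, to confirm a plateau near 5% enrichment and measurable product labeling. Spike tracer into fresh blood to check whether your handling creates labeled ornithine.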